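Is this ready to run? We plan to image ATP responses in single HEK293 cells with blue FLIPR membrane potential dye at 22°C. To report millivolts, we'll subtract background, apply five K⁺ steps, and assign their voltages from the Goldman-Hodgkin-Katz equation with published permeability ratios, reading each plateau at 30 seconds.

Those ratios enter your fit untested, and a wrong fixed input pushes its error into whatever is fitted. In brain spectroscopy, omitting an overlapping signal probably inflates the estimate of the transmitter GABA, though the fit looks clean. Here, overstated Na⁺ or Cl⁻ permeability would compress your voltage span, exaggerate the dye's sensitivity and shrink every ATP response.

Use a Nernst fit instead, regressing ln(F/F0) on ln[K⁺] above 10 mM, with an intercept. This can come within about 10% of voltage clamp, provided K⁺ dominates the potential, which isn't guaranteed in HEK cells. The slope gives the magnitude of the dye's apparent charge, expected near 0.7. At 1 or more, suspect underestimated responses. Well below 0.6, you may be overestimating them twofold or more, so verify the calibration electrically first.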